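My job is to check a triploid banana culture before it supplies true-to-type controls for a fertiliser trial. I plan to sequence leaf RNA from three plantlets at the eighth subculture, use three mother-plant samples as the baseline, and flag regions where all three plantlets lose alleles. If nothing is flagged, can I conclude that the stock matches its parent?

My alarm sounds only when every sample concurs. Rules like that turn real but inconsistent signals into apparent absences. I remember this from brain imaging, where one person's darkened scan can exclude a region from the group map, making untested cortex look idle.

One intact plantlet would do that here, and I could approve a largely altered stock.

Because cultured plantlets may be chimeric or carry different deletions, even the predominant deletion can fail an agreement test. That test belongs with point markers. I'll compare each plantlet with the mother separately and flag runs of allele loss, including partial ones. Before approving anything, I'll genotype a couple of sites per flagged region in DNA from dozens of plantlets, using roots and rhizomes as well as leaves.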